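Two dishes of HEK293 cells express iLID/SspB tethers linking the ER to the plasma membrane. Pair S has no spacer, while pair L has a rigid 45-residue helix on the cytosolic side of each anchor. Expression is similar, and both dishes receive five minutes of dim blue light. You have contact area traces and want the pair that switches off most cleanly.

**1. How should the traces differ?**

L adds roughly 13 nm of reach. Expect earlier formation, bigger contacts, slower decay and a higher final level, even after normalizing to the peak.

**2. Shouldn't S hold longer by keeping its partners close?**

No. That concentration argument predicts the reverse of what happens, so S is the better candidate for clean switching.

**3. How do you confirm the choice?**

Fit recovery to A(t) = P + (A_peak − P)exp(−kt), allowing P to vary. Look for a smaller half-time, ln2/k, and a smaller residual, (P − A₀)/(A_peak − A₀), where A₀ is baseline.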